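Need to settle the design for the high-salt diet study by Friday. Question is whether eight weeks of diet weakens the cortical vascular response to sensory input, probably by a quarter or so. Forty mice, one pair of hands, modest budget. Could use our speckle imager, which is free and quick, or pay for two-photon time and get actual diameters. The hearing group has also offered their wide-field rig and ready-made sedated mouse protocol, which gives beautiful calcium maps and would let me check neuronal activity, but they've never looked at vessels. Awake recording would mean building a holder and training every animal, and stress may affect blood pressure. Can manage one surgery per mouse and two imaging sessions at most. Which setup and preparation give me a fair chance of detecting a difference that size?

I would use the speckle imager, with whisker stimulation under about 1% isoflurane, before the diet and at eight weeks. Flow answers your question directly, and changes proportionally more than diameter. The main risk is a sedative that flattens the response, so ask what the hearing group gives. Chlorprothixene, common in calcium imaging, can nearly abolish arteriolar dilation while the maps look normal, leaving little for the diet to reduce. It doesn't do this in every preparation, so check vascular responses yourself before borrowing their protocol.

1. Pilot four mice, imaging each twice. Start with isoflurane alone, staying near 1%, since responses tend to shrink above about 1.5%. If responses are poor, try medetomidine at 0.05 mg/kg subcutaneously, then 0.1 mg/kg per hour, plus 0.5% isoflurane, as agreed with your vet. Look for repeatable flow increases of roughly 10% or more.

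2. Use your one surgery to fit a headplate and seal the intact skull with clear cement and a coverslip, two weeks before baseline. Thinned bone can regrow over eight weeks.

3. Randomise the remaining mice by cage to 18 per diet, in staggered batches containing both diets. This gives about 80% power for a 25% reduction if the between-mouse standard deviation is about a quarter of the mean. Baseline adjustment helps if responses are repeatable.

4. Record 20 trials of whisker stimulation at 5 Hz for 10 seconds, a minute apart. Set the response window from your pilot, because isoflurane delays the peak. Keep the delay after induction fixed, hold 37°C and monitor breathing.

5. Analyse one value per mouse, blinded, comparing diets at week eight with baseline as a covariate. Report resting flow index and tail-cuff pressure too, since salt could shift either.

Finish the final session with 5% CO2 to test general vascular reactivity. Salt can impair endothelial function while sparing sensory responses, so a null result would not mean healthy vessels.

Pay for two-photon only if you need to know which vessels are affected. The wide-field rig suits a follow-up on neuronal activity, but needs a calcium indicator and haemodynamic correction. I would take on awake training only if neither regimen gives stable pilot responses.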